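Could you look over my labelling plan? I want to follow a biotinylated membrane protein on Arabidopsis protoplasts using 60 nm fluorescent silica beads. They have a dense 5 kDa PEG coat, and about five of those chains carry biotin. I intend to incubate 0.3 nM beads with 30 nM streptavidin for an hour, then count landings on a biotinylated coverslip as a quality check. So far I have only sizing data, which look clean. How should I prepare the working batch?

Remake the beads with a 3 kDa background, keeping biotin on the 5 kDa tether. This matters more than any other adjustment. PEG chains vary in length even in a good preparation, and a small ligand level with the brush is easily covered by its neighbours. The association constant can drop to about 10²–10³ M⁻¹s⁻¹, so your recipe could leave most beads empty while sizing looks perfect.

1. Plan from absolute protein concentration C and time t. Occupancy is approximately f = 1 − exp(−kCt), with k the association constant in the brush. Your present conditions predict about 1–10%. If you cannot change the coat, begin with micromolar streptavidin.
2. Load portions at 30, 300 and 3,000 nM. Drip the beads into stirred protein to limit bridging, which leaves you free to choose the concentration for loading.
3. Make a saturated reference from beads with protruding biotins. Accept it only if further protein no longer raises its capture rate.
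4. Wash out free streptavidin, bring all samples to the same bead concentration, and record initial landing rates on your coverslips. Subtract the rate on a coverslip whose biotins are blocked. Confirm that rates are well below the limit set by transport to the surface, where different loadings would look alike.
5. Calculate mean proteins per bead as m = N × (rate/reference rate). N is the saturated loading, at most five here. The empty fraction is exp(−m), so a batch at one fifth of the reference has at best one protein per bead and over a third empty. Look for beads that approach the glass and never stick.
6. Repeat a weak preparation with longer incubation. Improvement points to slow binding, whereas no change suggests lasting burial.

These rate constants are inferred from one size of gold particle, and the calculation assumes that capture is proportional to protein count. Let your own titration decide the recipe for silica.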